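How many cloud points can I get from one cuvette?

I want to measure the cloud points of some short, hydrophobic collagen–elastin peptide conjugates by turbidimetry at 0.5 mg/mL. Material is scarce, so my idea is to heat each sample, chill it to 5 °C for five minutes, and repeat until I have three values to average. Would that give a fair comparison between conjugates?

Your average could mix one true cloud point with two runs on already aggregated material. At least one short, tagged leucine elastin-like polypeptide stays aggregated in PBS after such brief cooling, though far longer ones redissolve. Reports from different labs conflict, and conjugates may behave differently, so check yours.

Heat and chill one portion, then compare it with an unheated portion by turbidity and by dynamic light scattering at 5 °C, since clear samples can hide particles. If they match, reuse the cuvette. If they differ, take each cloud point from a fresh, unheated aliquot.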